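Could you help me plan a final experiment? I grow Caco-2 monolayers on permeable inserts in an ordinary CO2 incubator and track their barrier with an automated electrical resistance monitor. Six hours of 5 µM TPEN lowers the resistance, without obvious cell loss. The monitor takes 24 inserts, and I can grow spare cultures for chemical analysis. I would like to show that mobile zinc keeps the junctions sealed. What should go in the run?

Most people would first add zinc with the TPEN and take a preserved barrier as proof. However, you should expect that rescue even if copper is responsible. In your incubator, TPEN can strip tightly bound Cu(I), because oxygen converts the captured metal to Cu(II), which TPEN holds far more strongly. Zinc leaves TPEN slowly and competes for it, so it blocks copper removal too. You need to test copper directly.

1. Pilot the doses for viability over your full six hours. Include TPEN, the membrane-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I), since the complex could itself be toxic. For PSP-2, titrate around 10 µM. Don't substitute bathocuproine disulfonate, which stays outside cells.

2. Run vehicle, TPEN, PSP-2 and copper-loaded PSP-2 together, with five inserts each and matched solvent. This comparison matters most, so repeat it with independent cultures.

3. Keep one cell-free insert as a blank, and use the remaining three for another dose or zinc-loaded TPEN. The latter tells you only whether the chelator must be unoccupied.

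4. Treat your spare cultures identically, wash them, and measure copper, zinc, iron and manganese by inductively coupled plasma mass spectrometry. A negative PSP-2 result means little unless copper fell.

5. Compare the resistance traces. If PSP-2 mimics TPEN and copper loading removes its effect, copper is implicated and you cannot assign the TPEN result to zinc, although zinc may also contribute. If only TPEN acts despite confirmed copper depletion by PSP-2, zinc is more plausible, but iron and manganese remain candidates. Follow that with zinc imaging or transporter manipulation. If the loaded chelators still weaken the barrier, suspect an effect unrelated to metal removal.

The evidence for oxygen's role comes from buffer chemistry, so let your own metal measurements show how much copper these cells lose.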